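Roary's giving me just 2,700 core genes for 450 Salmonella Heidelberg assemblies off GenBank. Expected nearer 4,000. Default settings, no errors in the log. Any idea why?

My bet is a few poor assemblies. Roary's default core requires presence in 99% of genomes, so a gene missing or broken in just five of your 450 drops out. A large soft core in summary_statistics.txt would support that. Check these in order:

1. Look for fragmented or frameshifted assemblies. Count genes per genome in gene_presence_absence.Rtab and run QUAST and CheckM. Drop outliers, such as those with over 200 contigs, sizes outside about 4.6 to 5.2 Mb, or contamination above 5%. Older long-read assemblies can look complete yet have many genes split by indels.

2. Some genomes may be mislabeled. Run SISTR and mlst, and remove anything that isn't Heidelberg, which is mostly ST15.

3. Mixed annotations give inconsistent gene calls. If you used GenBank's annotations, redo them all with one version of Prokka.

4. Roary may be splitting real orthologs by gene neighborhood. Rerun with -s and see whether the core jumps.

If it's still low after cleanup, use Panaroo in strict mode, which merges fragments and recovers missed genes. For a quick figure now, add the core and soft core counts to get the 95% core without rerunning.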